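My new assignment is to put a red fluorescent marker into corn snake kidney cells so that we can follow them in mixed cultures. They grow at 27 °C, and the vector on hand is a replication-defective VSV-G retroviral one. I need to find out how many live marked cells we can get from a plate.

What stands out is 27 °C, ten degrees below where this vector is normally used. Cool infection limits delivery in loggerhead skin fibroblasts, and a night at 37 °C improves it, but I can't assume snake cells will benefit or cope.

I'll give triplicate wells an identical dose from one stock for 16 hours at 27, 30 or 37 °C, alongside no-vector wells, using biosafety level 2. After refeeding and a week at 27 °C, I'll count living red cells. I'll pick the temperature yielding the most that still divide, staying cool in a tie.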